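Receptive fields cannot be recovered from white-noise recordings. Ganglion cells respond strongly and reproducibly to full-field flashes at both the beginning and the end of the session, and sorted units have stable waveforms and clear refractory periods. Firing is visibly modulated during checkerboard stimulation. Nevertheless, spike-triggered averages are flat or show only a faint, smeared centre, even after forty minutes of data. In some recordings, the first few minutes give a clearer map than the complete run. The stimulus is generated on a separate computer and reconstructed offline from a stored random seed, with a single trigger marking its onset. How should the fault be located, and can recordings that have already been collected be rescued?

The likeliest fault is accumulating timing error between the displayed and reconstructed stimulus, and the recordings can often be rescued. Clearer early maps suggest that the seed is right but alignment is gradually lost. Assuming 60 Hz for a 59.94 Hz display, for example, gives 2.4 seconds of error over forty minutes.

To locate it, compute spike-triggered averages for a few strong units in two-minute blocks, searching lags of several seconds in both directions.

- A steadily shifting peak indicates a frame-rate or clock mismatch. Fit the drift and rescale the frame times.
- Sudden jumps indicate dropped or repeated frames. Estimate an offset for each segment and discard the transitions.
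- No peak at any lag, even early, suggests a reconstruction error. Check the generator, seed and number of draws per frame against frames saved from the stimulus computer.

If the blocks are too noisy, scan candidate frame rates for the sharpest map, or use an early receptive field to predict firing and align later data by cross-correlation. Validate the correction on units not used to fit it, since all should sharpen together. Where alignment fails, keep the early minutes.

For future sessions, record a photodiode on the acquisition system, watching a patch that alternates with every stimulus frame and carries a periodic distinctive marker, and use those measured times.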